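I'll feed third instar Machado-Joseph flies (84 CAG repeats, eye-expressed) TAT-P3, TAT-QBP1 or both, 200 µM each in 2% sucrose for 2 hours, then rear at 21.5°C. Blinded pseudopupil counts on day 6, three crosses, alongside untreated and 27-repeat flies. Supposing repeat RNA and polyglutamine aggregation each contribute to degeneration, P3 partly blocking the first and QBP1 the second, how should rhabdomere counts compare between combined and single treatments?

Let's draw two arrows from the expanded repeat to photoreceptor loss, one through the RNA and one through aggregating protein. P3 weakens the first and QBP1 the second. Each single treatment leaves the other route running, so blocking both should save more cells, provided there is still room to improve.

Could TAT be providing the protection? Both peptides carry it, and the combination delivers 400 µM tag against 200 µM for either alone, so a dose-dependent tag effect could mimic cooperation. But it would have to preserve a sizeable fraction of a rhabdomere per ommatidium, days after a two-hour feed. TAT is a short, degradable delivery sequence, with no evident way to recognise CAG hairpins or polyglutamine selectively. Its general stickiness is a weak basis for that much rescue, and we've already assumed that the cargoes work. A TAT-scrambled peptide that equalises the total dose would strengthen the attribution, but the tag doesn't change our prediction.

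Next we can consider the range of the readout. A normal ommatidium shows seven rhabdomeres by pseudopupil, so if either peptide alone restored nearly seven, an extra benefit would be hidden. Partial blockade of only one of two contributing routes makes that unlikely. The brief larval exposure may limit how much protection lasts until scoring, but it applies equally to all arms and comes while the photoreceptors are developing and starting to express the transgene. It should affect the size of the gains more than their order.

So we expect the 27-repeat flies near seven, untreated 84-repeat flies lowest, each single treatment in between, and the combination above both singles, though probably still short of normal. We can't say which single peptide will do better. A higher combined count would fit contributions from both routes, but would not by itself demonstrate synergy.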